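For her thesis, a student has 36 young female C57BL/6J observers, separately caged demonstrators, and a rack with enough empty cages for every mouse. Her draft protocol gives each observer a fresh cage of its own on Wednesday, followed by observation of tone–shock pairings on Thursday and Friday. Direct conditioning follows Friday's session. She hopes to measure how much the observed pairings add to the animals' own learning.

**Question 1. Which part of the draft most needs changing, and why?**

She should abandon the individual cages. They may seem likely to heighten social interest or prevent companions from calming one another, but C57BL/6J observers kept alone from a day before observation go on to acquire fear more weakly. She could end up underestimating the benefit of watching.

**Question 2. How should she run the experiment?**

She first establishes groups of about four for two to four weeks. On Wednesday, each group moves intact to a clean cage. On Thursday, each observer gets five minutes in the chamber with one unsignaled, two-second, 0.5 mA shock. It then watches two demonstrators receive ten pairings at 120-second intervals, with the shock ending a 30-second tone. Waiting cagemates stay outside the room because distress calls can teach them too.

Observers spend Thursday night with their usual companions and watch again on Friday. Each then waits alone in a clean cage for only about 15 minutes before receiving five tones and five pairings.

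Controls get the same housing and priming, but their demonstrators receive either tones alone or unpaired tones and shocks. A pilot should identify a shock level that leaves room for freezing to rise.

**Question 3. How should she analyze and qualify the results?**

She divides immobile time by 30 seconds for tone-only trials, or by the 28 preshock seconds for pairings, and multiplies by 100. Trials 1–6 measure socially acquired fear because they are scored before any paired shock. Trials 7–10 measure direct acquisition. Tone-only controls provide the baseline, and unpaired controls reveal nonassociative effects.

The housing advice rests on sparse evidence from young mice in mixed-sex, mixed-strain cages, and isolation may impair conditioning generally. She could check by varying housing and observation independently and testing their interaction.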